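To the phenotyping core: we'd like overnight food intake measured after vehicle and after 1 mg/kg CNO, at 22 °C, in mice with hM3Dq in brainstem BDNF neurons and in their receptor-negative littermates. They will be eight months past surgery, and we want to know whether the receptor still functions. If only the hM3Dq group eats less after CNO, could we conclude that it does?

Off-target drug effects would also appear in your littermates, so those are accounted for.

A large stimulus paired with a broad readout raises another issue, since animals may do less of one thing because they are doing less of everything. With these neurons, your dose can induce torpor-like suppression, probably through very strong activation, and that would compromise a claim about appetite.

It may well occur in your mice. But it too requires CNO to act through working hM3Dq, which is all you're asking about. Whether they eat less from satiety or from a metabolic slowdown, the result would show a functional receptor. So yes, you could conclude that, and we'll book both groups at 1 mg/kg as requested.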